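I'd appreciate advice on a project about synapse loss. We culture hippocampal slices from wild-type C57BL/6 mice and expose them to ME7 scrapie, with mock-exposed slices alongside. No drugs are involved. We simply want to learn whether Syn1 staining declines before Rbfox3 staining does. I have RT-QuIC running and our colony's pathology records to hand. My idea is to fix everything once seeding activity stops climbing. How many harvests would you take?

Prion accumulation can finish long before damage becomes visible, and wild-type slices can be as slow as the animal. For RML in CD1 cerebellum, expect a plateau around week 11 but detectable loss only from about week 20, which puts comparisons on days 140–168. Fixing at your plateau could leave both markers unchanged.

Those dates are tentative and do not transfer to ME7 or hippocampus. Start by finding in your records when ME7-infected C57BL/6 mice lose hippocampal synapses and neurons. Pilot harvests every four weeks to beyond the later date, concentrating slices around both. Good cerebellar cultures can last 24 weeks, but verify survival for your tissue and keep a backup.

Fit log10 seeding activity against time t to y = M/(1 + exp(−k(t − h))), with maximum M, rate k and midpoint h. Take h + ln(19)/k as the plateau, and keep culturing past it.

Average stained area over three fields per slice against age-matched mocks. If neither marker falls, the order remains unknown. Animal timing is only a first estimate, so let the pilot set your final dates.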